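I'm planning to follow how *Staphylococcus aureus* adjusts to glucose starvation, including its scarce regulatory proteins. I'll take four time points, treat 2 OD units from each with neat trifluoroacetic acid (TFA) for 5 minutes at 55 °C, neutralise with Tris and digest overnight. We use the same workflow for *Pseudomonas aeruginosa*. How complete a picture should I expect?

Most people would ask about acid hydrolysis, but that is a problem of hotter or much longer treatment, and your 5 minutes at 55 °C is mild enough. I am more interested in the move to a sample with a different physical boundary. When something must cross a boundary to be measured, poor passage reads as low abundance. For example, cells separated by a fine-pored membrane can appear unable to pass lipid to each other at a distance, possibly because the particles carrying it cannot get through.

Your obstacle may be the staphylococcal wall, although that mechanism is unproven. I would expect a thin picture, in which scarce regulators could go undetected and be left out of your account of starvation.

Although TFA suits *Pseudomonas*, in *S. aureus* be prepared for only about a third of the peptides that bead-beating delivers. The evidence is narrow, and growth phase may change the size. Sterile plates and a healthy protein assay will give no warning. Heat your pellets in 500 µL of 2% SDS for 10 minutes at 95 °C, beat with 0.1 mm silica beads for three 45-second cycles at 6.5 m/s, and clean up the supernatant on SP3 beads. If you still prefer TFA, first require it to match those peptide identifications in your own fed and starved cells.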